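Can a top score be earned for the wrong reason? In searches for excitatory synapses, neuron pairs are scored by how well one cell's activity predicts the other's. Predicting silence earns points as well, so many leading pairs aren't connected at all. Raising the cutoff doesn't remove them, but checking the direction of each relationship helps.

Any measure with two routes to a high value will flatter, or condemn, whichever cases take the unintended route.

Exercise.

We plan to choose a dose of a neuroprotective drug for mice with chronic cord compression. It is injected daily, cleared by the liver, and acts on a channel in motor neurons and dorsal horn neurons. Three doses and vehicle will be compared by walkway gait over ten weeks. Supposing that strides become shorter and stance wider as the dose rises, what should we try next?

Solution. Gait impairment is our score, weakness the intended route, and pain the other. A drug acting in the dorsal horn could raise sensitivity while protecting motor capacity. The best-protected mice might then guard most, reversing the dose ranking. Adding animals would only sharpen that error. Toxicity remains possible, though, and unlike spike trains, the original records cannot separate the explanations.

Repeat the comparison with matched shams and sensory tests at baseline and every two weeks. After an hour's acclimatisation, touch each paw ten times with a 0.4 g filament, and also average three tail flick latencies. Rank doses by final swim speed, which depends little on paw loading, and by rotarod, introduced only at the endpoint because training could alter the disease. Greater sensitivity with better performance would suggest guarding, whereas poorer performance on both tasks would support real motor harm.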